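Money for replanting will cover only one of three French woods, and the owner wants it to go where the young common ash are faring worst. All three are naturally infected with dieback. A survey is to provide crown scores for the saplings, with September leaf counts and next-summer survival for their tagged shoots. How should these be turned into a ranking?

Most people would rank by pooled shoot mortality. But badly damaged saplings produce collar sprouts, and shoots exceeding 20 leaves show less necrosis and much lower next-season mortality, on slim, unmatched evidence.

Let f be their share, v their mortality and m ordinary shoots' mortality. Then:

pooled mortality = (1 − f)m + fv = m − f(m − v).

The shortfall grows with f, so a wood rich in tagged sprouts could look undeservedly healthy. Calculate m without those shoots, report their share, necrosis and mortality separately, and fund the wood with the worst crowns.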